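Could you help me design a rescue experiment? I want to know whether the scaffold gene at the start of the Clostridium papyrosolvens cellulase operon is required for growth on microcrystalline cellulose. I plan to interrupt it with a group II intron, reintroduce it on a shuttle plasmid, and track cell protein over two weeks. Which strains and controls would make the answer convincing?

Most people would begin with an empty vector and several independent transformants. Keep those, but they can't exclude a restored downstream enzyme. The vector strain would lack both scaffold and enzyme, and in practice restoration can turn up in all the clones.

In C. cellulolyticum, a plasmid with cipC alone brings back Cel48F in a polar cipC mutant. Recombination with the chromosome is one unproven explanation. The finding covers that one system, so test yours.

1. Sample the growth experiment itself, including wild type, mutant, vector control and complemented mutant.
2. Immunoblot equal loads, with supernatants, for downstream cellulases. Dilute the wild-type sample to confirm that you can see small amounts.
3. If growth recovers while the relevant enzymes remain undetectable, attribute the rescue to the scaffold.
4. If any reappears, withhold that conclusion. Test an allele that silences the later genes just as strongly but leaves a working scaffold.

That last comparison has seen practical use, though it hasn't been weighed against alternatives. If that strain grows normally, downstream loss alone is an unlikely explanation, and you should report support for the scaffold's role.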